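Can a longer extraction make up for a weaker solvent? Chemists extracting plants with supercritical carbon dioxide may assume that all conditions eventually give the same yield. Yet weaker conditions can level off lower, possibly because the plant holds compounds back. A model with one imposed plateau reads less available product as slower release, and overpromises.

Whenever a model forbids one kind of difference, it tends to report another.

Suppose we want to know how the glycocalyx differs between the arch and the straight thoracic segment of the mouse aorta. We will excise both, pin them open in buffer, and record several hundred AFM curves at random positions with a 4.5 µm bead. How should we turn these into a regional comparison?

Averaging brush fits would forbid a difference too, by treating every site as coated.

| Extraction | Aorta |
|---|---|
| Plateau assumed constant | Coverage assumed complete |
| Plateau actually varies | Some patches are bare |
| Rate absorbs the error | Length and modulus absorb it |
| Less looks like slower | Patchier looks like thinner |

The direction comes from a fact about endothelium: bare cells often stiffen with depth, which the model interprets as a short brush on a stiff cell.

The chemist knows which condition produced each curve, whereas our sites arrive unlabelled, so we must classify them first. Obtain a provisional length and a deep modulus, near maximum load, from every curve. Fit a two-component Gaussian mixture to their logarithms, and check that two real clusters appear. The long, soft one is covered. Discard the other cluster's lengths, then compare the regions on two separate measures: covered fraction and covered-site length.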